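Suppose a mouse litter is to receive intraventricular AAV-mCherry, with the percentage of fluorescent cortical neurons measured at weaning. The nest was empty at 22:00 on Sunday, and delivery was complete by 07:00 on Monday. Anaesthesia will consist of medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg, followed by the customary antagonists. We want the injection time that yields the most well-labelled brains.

A usable brain requires both survival and adequate expression. For N pups injected at age t, the expected yield is N × S(t) × C(t), where S is the probability of surviving to collection and C is the probability of adequate coverage among survivors.

Considering C alone favours injecting immediately, because spread generally declines with age. Under these drugs, however, S is near zero throughout the first two days and high at 48-72 hours. No gain in coverage compensates for that, so the anaesthetic fixes the lower bound.

Every pup must clear this bound, which gives:

Earliest start = latest possible birth time + 48 hours.

Here that is Wednesday at 07:00. Allowing a margin by using 54-60 hours gives 13:00-19:00, when even the oldest possible pup is at most 69 hours old.

Counting pups that wake would overestimate S, because deaths come 12-24 hours later. The boundary is also imprecise, with no known optimum beyond it. Therefore, check survival in a few pups against untreated littermates for at least 24 hours before expanding. Estimate C from sections, and raise it through capsid, titre or injection sites.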